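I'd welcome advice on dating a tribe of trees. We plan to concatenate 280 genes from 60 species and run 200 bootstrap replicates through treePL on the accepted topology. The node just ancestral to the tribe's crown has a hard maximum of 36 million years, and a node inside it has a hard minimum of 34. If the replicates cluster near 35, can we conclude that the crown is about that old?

Your replicates all come from one alignment, so their agreement says nothing about other ways of preparing the sequences. That matters when an age is extrapolated from a distant calibration through relative branch lengths. Realigning or filtering can then move it by tens of percent without changing the tree.

Such movement needs room, however, and your constraints leave almost none. The crown cannot be older than its ancestor or younger than its descendant, so any alignment must place it between 34 and 36 million years.

So yes, you can report about 35 million years, given those calibrations. Re-dating other alignments could not change that statement. Cross-validate smoothing, date the replicates as planned, and give the bootstrap interval together with the two bounds that determine the age.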